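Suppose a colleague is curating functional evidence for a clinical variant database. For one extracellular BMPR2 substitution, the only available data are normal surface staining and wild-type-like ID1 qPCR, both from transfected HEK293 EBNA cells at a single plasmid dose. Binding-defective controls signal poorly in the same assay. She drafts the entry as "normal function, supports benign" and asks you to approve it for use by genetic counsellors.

The entry claims too much. A BMPR2 variant can pass both tests in these production cells yet fail reporter assays in other lines, whether through the host or the assay conditions. Severe binding controls fail in either setting, so they give no warning.

Before crediting normal function, require a comparison of EBNA cells with a disease-relevant line, such as an endothelial one, at three DNA doses with the same readout, timing and serum. For now, record the cells, dose and assay, delete "supports benign", and enter the variant as functionally unclassified.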